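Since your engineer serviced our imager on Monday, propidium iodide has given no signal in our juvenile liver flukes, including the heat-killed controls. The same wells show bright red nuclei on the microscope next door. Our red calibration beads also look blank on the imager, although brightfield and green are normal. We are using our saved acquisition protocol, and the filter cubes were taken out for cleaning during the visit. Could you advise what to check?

The red filter cube was most likely refitted in the wrong slot or orientation, or isn't fully seated. The blank beads and the signal next door rule out your staining.

- Check that each cube's physical position matches the software's list. PI needs excitation near 535 nm and emission near 617 nm.
- Image the beads in manual mode at every cube position. If they appear, correct the assignment and check the saved protocol's channel and exposure.
- Look for green or yellow excitation light on paper at the stage, avoiding the beam. None suggests a misplaced cube, shutter fault or disconnected LED.

If the beads stay blank, request a return visit under Monday's service and send the bead images. Meanwhile, use the microscope next door, and confirm with beads and heat-killed controls before resuming.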